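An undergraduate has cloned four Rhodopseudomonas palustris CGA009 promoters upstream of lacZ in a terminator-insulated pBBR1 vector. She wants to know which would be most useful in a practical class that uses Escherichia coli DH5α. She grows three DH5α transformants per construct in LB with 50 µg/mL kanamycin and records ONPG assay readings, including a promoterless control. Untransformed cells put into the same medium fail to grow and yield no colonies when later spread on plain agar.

Question 1. When can kanamycin make such a comparison misleading?

The concern arises when R. palustris CGA009 is the host. Kanamycin stops that organism slowly and can leave survivors. It maintains pBBR1-mRFP there, yet lacZ cargo or an RSF1010 origin can leave plasmids outnumbered by chromosomes. Work in that host should start with gentamicin and a copy number check on the exact construct.

Question 2. Does that concern call for new constructs here?

It does not. Only the promoter DNA comes from R. palustris. The cells being selected are E. coli DH5α, in which kanamycin is a dependable selection for this vector, and her untransformed control confirms that cells without resistance die. She can keep the marker and use the readings she has.

Question 3. How should she choose the promoter?

She should calculate Miller units as 1000 × (OD420 − 1.75 × OD550) / (minutes × mL of culture × OD600). She can then subtract the promoterless background, average the transformants, and choose a promoter with reproducible activity in a convenient range. The ranking describes expression in E. coli, which is what the class needs.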